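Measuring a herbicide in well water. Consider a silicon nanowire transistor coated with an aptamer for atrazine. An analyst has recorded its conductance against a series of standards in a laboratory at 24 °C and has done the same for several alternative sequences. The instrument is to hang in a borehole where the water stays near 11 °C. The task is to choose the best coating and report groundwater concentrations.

A nanowire detects neutral atrazine through the movement of charged DNA. Cooling can change the aptamer's resting fold, so binding may persist while that movement disappears or reverses. Blank subtraction restores neither sensitivity nor direction.

The analyst should therefore titrate every sequence at several temperatures, including 11 °C in clean groundwater, and choose one responding consistently around 11 °C. The signed conductance change measured there, fitted against concentration as S = Smax·c/(K + c), supplies the calibration. Evidence for reversal comes from another transistor type, so only these titrations establish how nanowires behave.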